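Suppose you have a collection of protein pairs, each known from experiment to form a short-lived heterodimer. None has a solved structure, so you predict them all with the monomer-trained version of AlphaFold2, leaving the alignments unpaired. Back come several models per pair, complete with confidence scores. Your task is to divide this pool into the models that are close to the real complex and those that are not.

These models come from a network that learned to fold single chains and has now been handed two. It usually folds each well, and when it cannot dock them, it often leaves them barely touching. Whole-model pLDDT therefore stays high in failures, whereas the energy between the chains is typically feeble.

So measure that energy. Remove clashes with Rosetta FastRelax, using unramped coordinate constraints on backbone and side chains. Then compute cross-interface binding energy in InterfaceAnalyzer under REF15, and regard about −16 Rosetta units or lower as probably correct.

Couldn't you just restrict pLDDT to the interface? That gets you roughly to the level of pTM. It rivals energy only for picking out highly accurate models, and you want the approximately right ones as well. Let confidence add support, without letting a middling value overrule good energy.

Not every group finds this advantage, so compare the scores and recalibrate the cutoff on related solved complexes. And don't assume it extends to obligate complexes, AlphaFold-Multimer, ranking within one pair, or deciding whether proteins bind.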